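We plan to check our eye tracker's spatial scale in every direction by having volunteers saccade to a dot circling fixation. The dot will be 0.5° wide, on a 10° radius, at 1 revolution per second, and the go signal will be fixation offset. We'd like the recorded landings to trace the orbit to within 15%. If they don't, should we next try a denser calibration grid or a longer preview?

Before trying either, consider that you are using a person's movement as your reference standard. A movement has its own working range, which can be much narrower than the range over which its target is easily followed. Outside that range, the error belongs to the person, but gets charged to the instrument.

Your dot is well under the attentional tracking limit of about 2 rev/s, yet it travels at 63°/s. At that speed, expect saccades to cover only about 70% of the radius. A perfect tracker would draw a ring of roughly 7°, and rescaling it would inflate all your later measurements. Nobody is sure why the eyes fall short, but two seconds of preview doesn't prevent it.

Try a slower dot next, choosing its speed from the gain you can accept, meaning amplitude divided by radius. A gain of 0.85 allows about 20°/s, or 0.32 rev/s on your orbit. That uses up your whole tolerance, so I would aim for 0.90, which allows about 9°/s, or 0.14 rev/s. These figures are starting values, so include stationary dots, which should give about 0.95, and keep the short saccades. The shortfall appears to follow linear speed, so if you check other eccentricities, divide the speed ceiling by 2πR to get the rate for each radius R.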